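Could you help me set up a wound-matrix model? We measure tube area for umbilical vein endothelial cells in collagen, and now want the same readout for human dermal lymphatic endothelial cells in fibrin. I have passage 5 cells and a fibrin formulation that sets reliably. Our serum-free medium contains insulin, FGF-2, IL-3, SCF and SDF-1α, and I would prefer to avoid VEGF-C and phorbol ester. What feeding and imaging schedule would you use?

Dermal lymphatic cells given only those five factors in serum-free gels mainly build cords, which appear to disintegrate with time. Carrying your medium over unchanged could therefore leave you reporting solid strands as tube area. The change that matters most is to supply four drugs that oppose regression from the outset.

1. Disperse single cells in your fibrin. The collagen density of 2 million/mL is a reasonable starting point.
2. Make up Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL each.
3. Add IBMX to 100 µM and forskolin, SB239063 and tubacin to 10 µM each. Feed as soon as the gel sets.
4. Replace this complete medium at 48 hours and fix at 72.
5. Stain for CD31, look for cavities in confocal cross-sections, and measure area at positions chosen beforehand.

Expect open, branched tubes between days two and three, with no need for VEGF-C or phorbol ester. The approach works in fibrin as well as collagen, but its support is largely one group's images. Keep some gels on factors alone to judge the benefit in your formulation.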